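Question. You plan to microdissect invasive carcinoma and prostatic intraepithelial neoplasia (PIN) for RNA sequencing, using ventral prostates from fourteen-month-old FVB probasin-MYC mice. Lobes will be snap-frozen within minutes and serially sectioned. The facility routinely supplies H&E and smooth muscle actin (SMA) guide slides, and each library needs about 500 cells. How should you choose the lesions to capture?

Model answer. RNA decay is the obvious concern, but prompt freezing largely answers it. The harder problem is selecting samples for having completed a process with several stages. Any sign that appears partway through also admits those that went no further. Fly larvae short of moulting hormone, for instance, can moult once on extra cholesterol, probably using residual enzyme activity, and be called rescued although they then stall.

Here the partway sign is a missing muscle sheath. Pre-invasive cribriform lesions, whose cells bridge the lumen, often lose nearly all SMA while keeping basal cells. Capturing them as carcinoma would dilute any invasion signature.

Use SMA to find suspect borders, then stain adjacent sections for keratin 5 or p63, with benign glands as positive controls. Capture as carcinoma only glands that infiltrate stroma or fat and completely lack basal cells, confirmed at another level. Collect small microinvasive buds separately. They arise from cribriform lesions and are less atypical than PIN, so do not select them by large nucleoli.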